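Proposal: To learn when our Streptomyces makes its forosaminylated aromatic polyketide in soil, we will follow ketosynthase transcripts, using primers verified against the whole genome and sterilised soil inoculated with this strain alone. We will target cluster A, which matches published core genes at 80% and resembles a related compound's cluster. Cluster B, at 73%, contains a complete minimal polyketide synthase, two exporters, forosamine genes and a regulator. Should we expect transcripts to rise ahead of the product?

Review: Amplification from other soil organisms would be the usual objection, but sterilised soil with a single inoculant disposes of it.

My concern is that the target was picked by resemblance in genes common to the whole pathway family. Genes that do much the same job for many products probably record ancestry better than they record the final structure. The real producer can therefore score lower on every core gene, and even lack the database hit to a related compound. Other labs' results are mixed, so this needs testing in your strain.

Here A has the resemblance, while B has the means to make the distinguishing sugar and a backbone to put it on. If B is the source, your transcripts could stay flat as product accumulates, and you might wrongly infer control after transcription.

Please rewrite the aim on the hypothesis that B makes the entire molecule. Do not retain A as the backbone supplier unless B lacks a necessary function or experiments require it. Confirm the annotation by searching the genome with tblastn, using the spinosyn enzymes SpnO, SpnN, SpnQ, SpnR and SpnS, and look for a glycosyltransferase nearby. Measure both clusters' transcripts in producing and nonproducing cultures. Then inactivate the ketosynthase that tracks production, and adopt it as your soil marker if the compound disappears and returns on complementation.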